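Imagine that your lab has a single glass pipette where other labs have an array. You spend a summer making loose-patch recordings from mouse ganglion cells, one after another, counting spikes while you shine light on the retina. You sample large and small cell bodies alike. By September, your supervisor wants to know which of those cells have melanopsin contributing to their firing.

Your pipette reports only spikes, just as an array does. Silence the synapses, and a weak melanopsin current probably never reaches threshold. With 10 s steps, you might catch one candidate in three, probably mainly M1 cells.

So ask each cell two questions. First, in tissue that has never seen blockers, alternate two lights for 10 s each, ten times over, with 80 s of darkness between steps. They must look identical to both cone opsins, both saturate rods, and differ for melanopsin. Does the melanopsin-rich light give extra spikes late in the step or just afterwards, at p < 0.0025, without an equivalent excess at onset? An onset excess points to rods or cones.

Second, add DNQX and DL-AP4. Does bright blue light still lift firing above baseline? Then take fresh tissue for your next cell.

One yes is enough to make a candidate. Please remember that, because cells that answer yes to one question seldom do to the other. Not every lab sees the same pattern, so try melanopsin knockouts and learn how often your own setup fools you.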